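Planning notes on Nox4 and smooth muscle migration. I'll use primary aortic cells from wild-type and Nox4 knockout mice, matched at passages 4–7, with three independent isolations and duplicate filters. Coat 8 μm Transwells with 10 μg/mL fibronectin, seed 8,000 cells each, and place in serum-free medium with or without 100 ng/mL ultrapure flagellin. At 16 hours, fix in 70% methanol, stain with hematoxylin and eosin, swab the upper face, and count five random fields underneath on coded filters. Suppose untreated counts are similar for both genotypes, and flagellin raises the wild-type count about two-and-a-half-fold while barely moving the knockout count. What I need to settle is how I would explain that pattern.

Let's begin with what we physically count: stained cells that attached, crossed the pores and remained underneath at 16 hours. Movement changes that number, but so could division, survival or attachment.

If flagellin had no effect on movement, could division give us this pattern? We'd need more than one extra doubling of the whole population in 16 hours without serum, which is implausible for primary smooth muscle cells. For survival or attachment to explain it, we'd need to lose roughly 60% of untreated cells and have flagellin rescue them all, only in the wild type. On fibronectin overnight, that is unlikely. Without a migration effect, we'd expect treated counts close to untreated ones.

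Could the knockout simply be unable to move, hiding a response? Similar untreated counts argue against a general defect in attachment or motility. Could a contaminant supply the stimulus? Ultrapure flagellin at 100 ng/mL should carry too little endotoxin to drive an effect this large.

We'd therefore read the pattern as flagellin stimulating smooth muscle migration through a response that largely requires Nox4, while basal migration does not. The likeliest mechanism is that flagellin activates TLR5, and Nox4-derived hydrogen peroxide promotes the signaling that remodels actin and focal adhesions. The counts support the Nox4 requirement, while the receptor and peroxide steps remain inferred. We'd call it increased migration, since this design doesn't separate directed movement from faster random movement.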